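Biotin-release reporters are meant to time protein export, by freeing a tethered fluorescent cargo on cue. After long starvation one can run late while other assays look normal, possibly because release is slow. Trying more cargoes on that tether cannot establish a general defect.

Conventional optical coherence tomography images the eye using one polarization of light. Collagen shifts that polarization, so intact tissue can look torn in several viewing planes. In both cases, the repeats contain the step in doubt.

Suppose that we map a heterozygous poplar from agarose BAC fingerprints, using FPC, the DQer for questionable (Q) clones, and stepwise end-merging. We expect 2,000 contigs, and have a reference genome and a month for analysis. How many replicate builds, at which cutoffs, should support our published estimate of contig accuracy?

These replicates would all have one input, so their consistency would include its mistakes.

| Part | Export | Eye | Map |
|---|---|---|---|
| Common step | Release | Polarized detection | Band matching |
| Weak confirmation | More cargoes | More planes | DQer, rebuilds |
| Independent test | Native cargo | Both polarizations | Sequence anchors |

In grapevine capillary maps, chimeras can originate before end-merging and remain intact at 1e-60. If poplar's do too, any number of builds could overstate accuracy.

Spend the month on anchors instead. Contigs that stay Q-rich after DQing are suspects, so rank by Q fraction and provisionally divide the map at 20%, or twice its average. Laboratories' results conflict, and the threshold may not transfer to agarose, so sample both groups randomly. Align repeat-masked BAC ends to the reference, counting a chimera when at least two clones support each of two distant locations. Compare the groups' rates to test the threshold, and weight them by group size for the published estimate.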